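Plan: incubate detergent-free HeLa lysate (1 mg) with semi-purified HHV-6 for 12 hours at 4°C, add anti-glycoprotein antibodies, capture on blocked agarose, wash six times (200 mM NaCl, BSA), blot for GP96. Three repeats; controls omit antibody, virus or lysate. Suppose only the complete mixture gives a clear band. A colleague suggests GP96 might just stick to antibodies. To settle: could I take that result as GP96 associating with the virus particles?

I picture a GP96 molecule going through this protocol. It spends 12 hours in cold lysate alongside the virus, then meets antibodies and blocked agarose, and finally faces six washes. As an abundant chaperone, it could plausibly cling to an antibody. But it meets the same antibodies and beads in the tube without virus, and there it gives no clear band. For direct sticking to explain the result, it would have to be strong in one tube and nearly absent in another with the same antibody and lysate. That control answers your colleague's suggestion well. Omitting antibody likewise excludes simple sticking to beads or pelleting of aggregates, and omitting lysate shows that GP96 carried in with the virus doesn't supply the band.

Next I ask whether the virus is still a particle when GP96 meets it. Twelve hours is a long wait, but at 4°C proteolysis and unfolding are slow, and there is no detergent to dissolve the envelope. The washes, with 200 mM salt and BSA, should also leave envelopes intact while removing weakly held protein. Some virions may lose infectivity, but wholesale disintegration is unlikely.

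Could GP96 instead be riding on glycoprotein-bearing debris in the semi-purified stock? Some might, but that material would have to account for most of the captured GP96 to overturn the reading. I have no particular reason to expect that from a particle-enriched preparation, although gradient-purified virus would tighten the claim.

So yes, I would take the result as evidence that lysate GP96 associates with HHV-6 particles in vitro, with nonspecific antibody binding already addressed by the no-virus control. I would keep the word "associates", because another lysate protein could bridge the interaction, and the pull-down doesn't identify the viral partner or show that binding occurs at the surface of a living cell.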